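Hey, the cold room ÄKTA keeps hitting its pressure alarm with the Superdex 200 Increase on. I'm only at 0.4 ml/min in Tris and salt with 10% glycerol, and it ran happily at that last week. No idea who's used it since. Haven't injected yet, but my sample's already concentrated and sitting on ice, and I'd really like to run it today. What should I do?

My best bet is a clogged inline filter or dirty column top from someone else's run, and there's a good chance you can still run today. Take the column off, cap it, join the lines with a union and run your buffer at 0.4 ml/min. While you're there, check the alarm limit against last week's run and the column's documentation, since someone may have changed it.

If pressure stays high, the blockage is in the system. Disconnect parts from the outlet backwards until it drops, and you've found the culprit. Replace the inline filter or any blocked or kinked tubing, and clean or swap the flow restrictor if that's responsible.

If pressure is normal without the column, check the run log. Someone may have left it in 20% ethanol, which is viscous enough in the cold to trip the alarm. Assuming it's a 10/300, reconnect drop to drop and run about 25 ml of water at 0.2 ml/min, speeding up as pressure falls, then about 40 ml of buffer. Allow three to four hours.

If pressure hasn't eased by halfway through the water, suspect fouling. Change the top filter if you have a spare. Otherwise, clean slowly with one column volume of 0.5 M NaOH, followed immediately by water and then buffer until the pH is back to normal. That's probably an overnight job, so I'd borrow another column for today. Don't raise the alarm above the column's rating, and look for a gap above the bed, which would need the adapter lowering.

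If it's already in your buffer and the pressure is steady and within limits at 0.2 to 0.25 ml/min, just run at that speed, which takes about two hours. Spin your sample for 10 minutes at top speed in a cold microfuge before injecting. Should you have to wait, most proteins will manage a night on ice, though I'd dilute one that tends to aggregate and reconcentrate it tomorrow.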